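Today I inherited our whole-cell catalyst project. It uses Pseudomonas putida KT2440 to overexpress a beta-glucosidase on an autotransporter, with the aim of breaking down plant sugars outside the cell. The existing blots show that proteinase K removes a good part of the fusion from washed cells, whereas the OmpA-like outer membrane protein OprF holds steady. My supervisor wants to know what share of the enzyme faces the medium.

I should repeat the digestion with a soluble periplasmic marker measured in the producing cells, and count only enzyme loss that clearly exceeds the marker's loss. Exporting a bulky folded protein can disturb the envelope and expose internal copies to digestion. In E. coli, OmpA can look almost untouched while soluble SurA drops by nearly half, possibly because anchoring makes OmpA less accessible. OprF could mislead me similarly. The evidence covers few constructs in one E. coli strain, so I must measure the background in P. putida myself. Until then, the exposed share is undetermined.

First I need an antibody that recognizes this organism's SurA or a comparable protein, and I will digest a lysate to verify that the marker is protease sensitive. Next I will halve each of several induced cultures. One half gets buffer, and the other gets 100 µg/ml proteinase K, initially for 30 minutes at 37 °C. Both then get PMSF and are blotted for fusion, OprF and marker. Cells carrying empty vector would miss any harm done by the fusion.

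Dividing digested by mock intensity gives F for the fusion and S for the marker. If they overlap within replicate scatter, I have not demonstrated exposure. If F falls well below S, I can offer 1 − F/S as a rough, unvalidated figure that assumes both proteins are equally vulnerable inside the cell. With a low S, I would withhold the number and try gentler induction or digestion on ice for 60 minutes.

For confirmation, I will immunostain unpermeabilized cells next to surface and periplasmic controls, allowing that a masked epitope could leave them dark. Phase contrast will show whether they are elongating under stress. Finally, a compact glucosidase might resist cleavage and make my estimate too low, and released enzyme would escape the pellet, so I will test the cargo's sensitivity and blot the medium too.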